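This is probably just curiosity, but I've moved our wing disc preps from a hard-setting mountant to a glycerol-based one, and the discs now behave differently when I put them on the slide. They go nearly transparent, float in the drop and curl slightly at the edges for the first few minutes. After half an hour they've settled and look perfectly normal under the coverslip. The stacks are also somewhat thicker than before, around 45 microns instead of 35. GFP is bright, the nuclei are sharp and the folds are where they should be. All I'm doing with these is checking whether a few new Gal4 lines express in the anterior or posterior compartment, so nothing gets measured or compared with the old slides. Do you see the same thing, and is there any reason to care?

That's normal for discs in glycerol, and there's no reason to care for scoring anterior versus posterior expression.

- The transparency comes from glycerol matching the tissue's refractive index better than buffer does.
- The floating and curling happen because the mountant is denser than the buffer-filled disc and briefly draws water out of it. Both pass as the tissue equilibrates.
- The thicker stacks are expected because hard-setting mountants shrink and flatten tissue as they cure, whereas glycerol preserves more of its depth.

With bright GFP, sharp nuclei and normal folds, you can carry on as you are. If the floating makes them awkward to arrange, soak the discs in 50% glycerol in PBS for 15 to 30 minutes first and use a smaller drop. Since this mountant won't set, seal the edges with nail polish and store the slides flat in the dark at 4°C.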